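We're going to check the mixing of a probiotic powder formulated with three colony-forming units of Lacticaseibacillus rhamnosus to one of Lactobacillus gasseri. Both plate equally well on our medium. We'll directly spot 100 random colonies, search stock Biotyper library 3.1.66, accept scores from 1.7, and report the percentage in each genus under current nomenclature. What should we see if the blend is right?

Whenever a tally depends on best matches, members of one category can be filed under a similar one, probably because their signatures overlap. Your main ingredient is prone to this. Despite its many reference spectra, L. rhamnosus is the likeliest identity of a directly spotted probiotic called L. zeae at 1.7–2.0 on this library, and for a species report you would test that first.

To shift a percentage, however, the mistake has to cross a boundary between your reporting categories. Yours are genera, and L. rhamnosus, L. zeae and L. casei all belong to Lacticaseibacillus, even if the software prints the older name Lactobacillus. Miscalled colonies land in the same total.

Expect about 75% Lacticaseibacillus and 25% Lactobacillus, give or take roughly nine percentage points from sampling. Go ahead and tally by genus, with no follow-up tests.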